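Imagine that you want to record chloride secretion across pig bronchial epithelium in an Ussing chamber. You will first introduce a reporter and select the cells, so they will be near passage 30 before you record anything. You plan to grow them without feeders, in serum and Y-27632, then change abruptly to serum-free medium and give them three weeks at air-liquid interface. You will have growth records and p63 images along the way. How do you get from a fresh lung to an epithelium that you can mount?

The choice that matters most comes on the first day, when you pick an incubator. Most of us would use the ordinary one, at ambient oxygen. The cells would divide nicely, stain for p63 and even cover the insert. But after thirty or so passages, that sheet can disintegrate within about two weeks of meeting air, and you need it sealed at three.

Can you lower the oxygen once differentiation starts? That doesn't rescue it, and neither does Y-27632. The cells bring the defect with them from the flask. We don't know why. Perhaps cells raised in low oxygen cope better with losing serum, although a poorly differentiating clone taking over by chance could also explain the difference.

So, first, set a tri-gas incubator to 2% oxygen, 5% CO₂ and 37 degrees, and use it from isolation right through selection.

Second, coat your flasks with collagen I at 10 micrograms per square centimetre. Feed with cFAD, meaning 75 parts DMEM to 25 parts F12, with 10% fetal bovine serum and the cFAD supplements, and add 10 micromolar Y-27632. Freeze early vials. You will hardly notice a change in growth rate.

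Third, when the inserts are confluent, differentiate them at ambient oxygen, and keep that 10 micromolar inhibitor in the medium. Without it you generally get gaps, and current leaks through gaps. With it you get a tight, ciliated epithelium that makes mucins, though less than young cells do.

Fourth, try a batch at the very passage you will record from. Watch attachment and resistance for 21 days, and confirm cilia and mucins.

What if you have no tri-gas incubator? I can't give you a safe cutoff, because the onset isn't established, though around passage 2 is fine. In that case, bank early and redesign around low passages. If you need passage 30, start at 2% oxygen.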